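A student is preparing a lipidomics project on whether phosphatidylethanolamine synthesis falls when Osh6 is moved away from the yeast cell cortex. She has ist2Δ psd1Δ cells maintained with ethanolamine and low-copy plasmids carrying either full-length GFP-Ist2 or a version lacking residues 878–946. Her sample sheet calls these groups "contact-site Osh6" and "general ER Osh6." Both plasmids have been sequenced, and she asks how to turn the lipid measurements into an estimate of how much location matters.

The shorter construct keeps Ist2's long disordered linker but leaves it attached at only one end. That detail governs all three answers.

**Question 1. Would a lipid difference between her groups measure the effect of location?**

Not by itself. Without its plasma-membrane-binding end, tagged Ist2 tends to mislocalize and appears to aggregate instead of spreading cleanly through the ER. A substitute prenylation anchor restores localization, suggesting that both ends need holding. Her second group might simply lack functional Ist2. Neither the native promoter nor choosing dim colonies is a dependable safeguard.

**Question 2. What should she build?**

She should graft the Osh6-binding region, residues 704–761, onto a cytosolic end of a well-behaved ER resident. Placing roughly 20 to 40 spacer residues on the ER side is sensible, because a site close to that membrane recruits poorly. The graft is untested, so she needs several designs, each with a binding-site mutant. The truncation stays only as a comparison. A prenylated version tests the native anchor's role, but it restores tethering and cannot supply her general ER group.

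**Question 3. What must she establish before extracting lipids?**

First, she should image every construct in the null background, since endogenous Ist2 could mask defects through dimerization. Full-length protein should form peripheral patches overlapping a tricalbin, while a successful graft should match an ER marker, including the nuclear ring. Recurrent weak signal or stray puncta calls for redesign.

Second, she should show that Osh6 follows the graft but not its binding-site mutant, because some Osh6 is always cytosolic.

Third, she should assess function with a phosphatidylserine reporter and growth without ethanolamine, alongside full-length and empty-vector controls. Lipid differences can then be related to verified locations.

The evidence covers one tether, aggregation has not been shown biochemically, and other labs report mixed results. Her own images must settle how her constructs behave.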